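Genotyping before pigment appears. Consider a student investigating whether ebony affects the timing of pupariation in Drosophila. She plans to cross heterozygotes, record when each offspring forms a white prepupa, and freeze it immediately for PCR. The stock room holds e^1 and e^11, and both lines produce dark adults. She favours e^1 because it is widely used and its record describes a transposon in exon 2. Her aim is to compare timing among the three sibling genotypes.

A dark body shows that a stock is mutant, but does not confirm its recorded lesion. An insertion should enlarge or abolish a spanning product, yet e^1 homozygotes can yield one of ordinary length. The student would then call every prepupa wild type and be wrong about three quarters of them. The true lesion is unresolved and observations vary between laboratories, so anyone using e^1 should first test that site in dark adults.

Here e^11 is the better choice, because ordinary PCR reveals its deletion of some 500 bp. She should amplify overlapping segments of the gene from mutant and normal adults, sequence the shortened segment, and position primers beyond both breakpoints. If normal DNA gives 1,100 bp, homozygous mutants give about 600 bp and heterozygotes give both. Known heterozygous prepupae must show both bands, since short products amplify preferentially, and intercross counts should approach 1:2:1.

Any check for loss of function should measure protein, which is undetectable in e^11 even though the transcript is elevated. Outcrossing for about six generations will reduce background effects on timing.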